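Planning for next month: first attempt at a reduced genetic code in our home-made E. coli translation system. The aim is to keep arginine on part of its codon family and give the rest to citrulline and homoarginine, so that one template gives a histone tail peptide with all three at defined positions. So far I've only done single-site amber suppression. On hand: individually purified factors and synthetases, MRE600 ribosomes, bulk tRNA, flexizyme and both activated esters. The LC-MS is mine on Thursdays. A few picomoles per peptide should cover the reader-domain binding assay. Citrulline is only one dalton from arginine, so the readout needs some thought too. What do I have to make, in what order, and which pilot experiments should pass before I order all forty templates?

Keep arginine on CGU and CGC, and give AGG to citrulline and CGG to homoarginine. Their native readers are scarce, and the main arginine tRNA can stay if it leaves CGG alone in the pilots.

First, remove the CGG, AGG and AGA readers from bulk tRNA with biotinylated antisense oligos, aiming for over 95% depletion by northern. The AGA reader matters because it also reads AGG. Meanwhile, transcribe two orthogonal tRNAs, avoiding arginine bodies that ArgRS could recharge. Then confirm flexizyme charging by microhelix acid gel, and start with 25 to 50 µM of each, freshly charged.

Use three Thursdays for pilots. Begin with single-site reporters and uncharged transcripts, which should give little product beside an arginine control. Next add both charged tRNAs together, requiring at least 95% correct residue at each codon. Finally, test your hardest real tail with all three residues, checking purified yield and binding against a synthetic peptide. Then order the forty.

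Citrulline adds 0.984 Da and overlaps arginine's first isotope peak, so separate them chromatographically using synthetic standards, which also help exclude deamidation. Propionylating lysines improves retention. Homoarginine adds an easy 14.016 Da.

If arginine appears without transcript, deplete again. If it needs the transcript, lower ArgRS or change bodies. If it persists at CGG, suspect the main arginine tRNA. Native leucine tRNAs can invade a weaker transcript's codon despite a mismatch, and arginine may behave similarly. Replace that tRNA with a transcript too, so the competitors are evenly matched, and repeat the reporters, ideally on hyperaccurate S12 ribosomes. Should one codon stay leaky, move that residue to UAG and omit RF1.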